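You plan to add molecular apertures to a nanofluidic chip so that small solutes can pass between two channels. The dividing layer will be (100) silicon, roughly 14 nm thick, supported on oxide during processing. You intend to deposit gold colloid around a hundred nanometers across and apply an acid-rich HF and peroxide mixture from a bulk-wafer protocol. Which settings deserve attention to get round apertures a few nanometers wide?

Set the peroxide to about 20 mM and the HF to about 19 M from the first chip. Make the bath fresh from 160 volumes of water, 320 of 49% HF and one of 30% H2O2, and etch for a minute. Full HF precautions are essential, as minor skin contact can be lethal.

A bulk recipe can be acid-rich and still contain far too much oxidant for a thin layer. At 155 mM peroxide, even in 19 M HF, 200 nm gold wanders through 18 nm silicon and opens hairline slits up to micrometers long. Partial reductions to 80 or 40 mM do not dependably restore round pores. At 20 mM, gold of your size leaves pores about 4–5 nm wide, probably by letting go as soon as it meets the oxide.

Check SEM views spanning several micrometers for round oxide undercuts of 200–300 nm, which mark the apertures. If slits appear instead, try half the peroxide with HF unchanged, and verify that holes still open. If you see pores with only occasional tracks alongside, keep the bath and continue fabrication.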